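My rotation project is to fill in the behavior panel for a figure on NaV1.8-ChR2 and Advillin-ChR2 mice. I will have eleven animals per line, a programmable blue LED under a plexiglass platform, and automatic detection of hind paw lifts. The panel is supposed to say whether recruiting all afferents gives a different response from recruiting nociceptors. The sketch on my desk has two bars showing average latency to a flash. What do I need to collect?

Those bars would probably look much alike, and I would learn too little from them. These lines differ modestly under pulses and sharply under slow ramps. NaV1.8-ChR2 mice leave a ramp early and consistently, while Advillin-ChR2 mice stay much longer on some trials. Most of that spread is within each animal, so even bars of average ramp latency would miss it.

I need both waveforms, with peak intensity and spacing set in a short pilot. On acclimated, stationary mice, I'll find the 50% threshold using five 100 ms pulses at each of five intensities, then give three pulses per step above threshold. Each mouse also gets seven 15 s ramps, with the light cut at withdrawal.

I can't attribute the late responses to inhibition by touch afferents, because a difference in light sensitivity might also explain them.

I'll replace the bars with cumulative latency curves for each waveform, plus one dot per mouse for median latency and for coefficient of variation (SD/mean), and run the comparisons with eleven per line.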